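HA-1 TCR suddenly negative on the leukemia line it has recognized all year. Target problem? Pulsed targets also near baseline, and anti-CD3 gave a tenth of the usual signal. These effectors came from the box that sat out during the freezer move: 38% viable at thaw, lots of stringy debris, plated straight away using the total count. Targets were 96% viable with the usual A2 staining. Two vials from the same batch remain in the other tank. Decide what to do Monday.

It's almost certainly the effectors, damaged when the box sat out. Anti-CD3 bypasses the targets and still dropped to a tenth, while the targets look healthy with normal A2. Using the total count also meant I plated only 38% of the intended live cells, with no recovery time. On Monday I'll thaw one vial from the other tank, rest it overnight and run the assay Tuesday. The second vial stays frozen.

I'll thaw quickly into warm medium with DNase I at about 50 to 100 µg/mL, since those strings were probably DNA from dead cells, then spin at 300 g for 10 minutes. The cells can rest at 1 to 2 million per mL in their usual medium with about 50 IU/mL IL-2. I want at least 70% viability, ideally over 80%. I'll also split the leukemia line so it's growing well for the assay.

On Tuesday I'll wash, recount and set my usual ratios by live cells, allowing for some overnight loss. The plate needs effectors alone, unpulsed targets, targets pulsed with 1 µM HA-1 peptide, an A2+ HA-1-negative line and anti-CD3. A small aliquot gets stained for CD8 and the TCR.

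If everything comes back, I'll write off the warmed vials and exclude the failed run. If viability or anti-CD3 is still poor, I'll check the medium, thaw and readout with healthy donor T cells before touching the last vial. If anti-CD3 recovers but pulsed targets stay negative, I'll look at TCR expression and try fresh peptide. Only if pulsed targets work and unpulsed ones don't is it worth thawing an earlier passage of the leukemia line.

With just one vial in reserve, I should expand any healthy leftovers or start a new transduction this week, and split the new bank between tanks. I'll also flag that box for anyone else who had cells in it.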